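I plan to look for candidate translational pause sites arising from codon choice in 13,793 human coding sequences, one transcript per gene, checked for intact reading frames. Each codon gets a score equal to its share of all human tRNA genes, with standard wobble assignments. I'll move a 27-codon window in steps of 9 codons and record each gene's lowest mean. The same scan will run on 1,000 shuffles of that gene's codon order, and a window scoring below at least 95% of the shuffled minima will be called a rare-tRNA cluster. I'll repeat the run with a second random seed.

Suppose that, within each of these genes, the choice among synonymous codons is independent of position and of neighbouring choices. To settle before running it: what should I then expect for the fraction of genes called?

If each real gene were just another random ordering of its codons, about 5% would be called, or roughly 690 genes with a standard deviation of 26. A 450-codon gene has 48 overlapping windows, but comparing its minimum with shuffled minima already accounts for that search. A thousand shuffles locate the 5% tail to about 0.7 percentage points, so changing the seed mainly swaps borderline genes.

The difficulty is that independent synonymous choice does not make codon order random. Shuffling also scrambles the protein, and a score based on the share of all tRNA genes depends on the amino acid as well as the synonym. Real proteins contain signal peptides, membrane helices, repeats and low-complexity regions, often spanning 15 to 50 residues, comparable to the window. Stretches rich in low-scoring amino acids will have low means with no local codon preference, and the shuffle disperses them.

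A modest effect is enough to matter. Averaging 27 independent scores reduces their scatter about fivefold, whereas a compositional bias shared across the window does not average away. For a typical gene, the calling threshold lies roughly three standard deviations below the mean window score. As a rough illustration, 20% extra window variance from protein organisation makes that effectively 2.7 standard deviations and raises the call rate to about 11%. With 50% extra, it becomes 2.45 and the rate approaches 25%.

The expected fraction is therefore above 5%, plausibly 10 to 25%, although the exact figure depends on the sequences and scores. The second seed will reproduce the excess, which would be no evidence of clustered codon choice. To test that, permute codons only among positions encoding the same amino acid within each gene. This preserves both the protein and its codon usage, and should call about 5% under the stated supposition, or slightly fewer with ties.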